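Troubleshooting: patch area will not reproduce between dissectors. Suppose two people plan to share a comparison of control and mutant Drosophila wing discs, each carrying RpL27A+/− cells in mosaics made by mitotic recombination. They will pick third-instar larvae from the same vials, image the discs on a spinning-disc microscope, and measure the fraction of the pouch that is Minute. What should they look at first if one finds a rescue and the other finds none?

A rescue declared now could merely reflect a female-rich mutant sample, because Minute cells cover less of the pouch in males. Sex about 15 larvae of each sex per genotype from one batch, taking both sexes from the same vial. Compare males with females, then mutant with control within each sex. If, as seems likely, male Minute cells lag further behind their neighbours in growth, a death stain would not expose the imbalance, so score border apoptosis as its own readout. Where the sexes differ, try a single-sex comparison first, and withhold the rescue claim until it holds there.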